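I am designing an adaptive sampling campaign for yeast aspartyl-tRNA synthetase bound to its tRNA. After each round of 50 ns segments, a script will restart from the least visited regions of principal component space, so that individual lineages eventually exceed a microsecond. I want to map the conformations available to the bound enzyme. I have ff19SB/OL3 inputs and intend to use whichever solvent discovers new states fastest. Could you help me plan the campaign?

A complex that is losing its fold keeps generating conformations it has never visited, so your script could preferentially restart damaged structures. In ordinary simulations of folded RNA-protein complexes, polarizable O3P with ff19SB/OL3 disorganizes some proteins within hundreds of nanoseconds, long loops and termini first. OPC disrupts some intricate RNA folds and the L1 stalk interface in microsecond runs. Your adaptive lineages may behave differently, but they reach those timescales.

Start with ff14SB/OL3 in SPC/E, which may be safer for long histories and a tertiary fold like that of tRNA. Use matching ions, constant pressure, 310 K and 4 fs steps with hydrogen mass repartitioning.

Join each lineage's segments and trace native protein, interface and RNA tertiary contacts along its whole history, always relative to the experimental structure. If you also try OPC, compare it with matched SPC/E replicas. Regard repeated, enduring losses found only in OPC as probable damage, and view them before they seed another round. Drop discovery speed as your way of choosing water, and build round one in SPC/E.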